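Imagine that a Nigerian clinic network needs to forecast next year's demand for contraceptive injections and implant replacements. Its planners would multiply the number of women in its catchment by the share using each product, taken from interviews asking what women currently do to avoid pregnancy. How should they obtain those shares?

Forecasts scale with shares, and shares depend on what women mention. At selected African sites, describing and asking about each method afterward usually adds a few points of modern use and can double these two products' reports, which would double the forecast. Findings differ between labs, so pilot the prompts.

Each prompted share equals volunteered reports plus missed use plus added false reports. With consent, compare clinic confirmation of prompt-only and volunteered reports. Similar rates point to missed use, and much lower ones suggest overreporting. Tabulate by both most effective method and any use, and present spontaneous and prompted forecasts together.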